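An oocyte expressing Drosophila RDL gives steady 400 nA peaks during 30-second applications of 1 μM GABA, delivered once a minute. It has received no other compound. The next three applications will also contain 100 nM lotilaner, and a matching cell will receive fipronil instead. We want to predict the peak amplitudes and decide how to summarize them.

Let f be the fraction of receptors carrying drug, and r their current relative to drug-free receptors. Then I/Icontrol = (1 − f) + fr = 1 + f(r − 1).

Slow binding limits f, but r determines the direction. Fipronil has r below one and inhibits immediately. An allosteric antagonist can initially have r above one. For lotilaner, expect about 1.3 × 400 = 520 nA first, then about 0.7 × 400 = 280 nA. Averaging hides this reversal, so report each ratio separately. The mechanism is untested, and other concentrations need their own recordings.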